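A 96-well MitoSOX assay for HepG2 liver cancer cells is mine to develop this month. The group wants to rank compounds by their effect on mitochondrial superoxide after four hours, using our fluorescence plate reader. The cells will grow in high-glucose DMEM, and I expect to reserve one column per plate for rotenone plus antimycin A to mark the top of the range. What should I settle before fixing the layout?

My control column would spend four hours in plenty of glucose. Under those conditions, some renal carcinoma lines give hardly any extra MitoSOX signal with these inhibitors. They give a big increase when treated without glucose, even though simply removing it does little. Reports aren't consistent across labs, and I can't assume that liver cancer cells do the same, however glycolytic they are. Still, a flat column could have me replacing dye and adjusting gain for nothing, so I'll choose the medium by experiment.

First, I'll split one batch of glucose-free DMEM and add glucose back to half, keeping everything else identical. After rinsing the cells, I'll give them either solvent or 0.5 µM rotenone plus 100 µM antimycin A in each medium for four hours. That's a very heavy antimycin dose, but I don't know that the renal pattern holds at any other.

Next, I'll stain with 5 µM MitoSOX for 30 minutes and wash with PBS. I want this pilot read by flow cytometry, because the plate reader can't exclude dead cells, and losing glucose kills cells with abundant SLC7A11 on this timescale. I'll use a near-infrared viability stain, since propidium iodide overlaps with MitoSOX.

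Then I'll compare live-cell medians, inhibitors against solvent, separately for each medium. A duplicate plate will go on the reader so I can see whether it detects the same shift. Whichever medium I choose, the final layout needs solvent wells in that medium too.

If the inhibitors clearly raise the signal in glucose, the control column stays in our usual DMEM. If they do so only without it, I'll reserve two glucose-free columns, one for inhibitors and one for solvent.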